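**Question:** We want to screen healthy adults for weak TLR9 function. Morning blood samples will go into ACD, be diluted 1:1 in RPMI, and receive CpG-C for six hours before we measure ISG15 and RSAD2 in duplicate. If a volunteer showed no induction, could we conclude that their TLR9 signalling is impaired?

**Best answer:** Your definition of normal is borrowed from another sample type. Responses established in isolated cells can change in a fuller mixture, so their absence may describe the assay more than the person. CpG-C's reputation for interferon comes from preparations such as PBMCs, and in blood you risk labelling normal volunteers deficient.

Under your conditions, oligonucleotide agonists can give chiefly IL-1/NF-κB transcription without an interferon signature, although the small molecules R837 and R848 induce one. The cause is unsettled and reports differ, so pilot this before classifying anyone.

Titrate CpG-C in paired blood and PBMCs, with R848 and recombinant IFN-α as controls for interferon production and responsiveness. Add IL1B and TNF, and check B-cell activation by flow cytometry, since that can persist in blood. If the controls work but CpG-C yields interferon only in PBMCs, run the screen in PBMCs.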